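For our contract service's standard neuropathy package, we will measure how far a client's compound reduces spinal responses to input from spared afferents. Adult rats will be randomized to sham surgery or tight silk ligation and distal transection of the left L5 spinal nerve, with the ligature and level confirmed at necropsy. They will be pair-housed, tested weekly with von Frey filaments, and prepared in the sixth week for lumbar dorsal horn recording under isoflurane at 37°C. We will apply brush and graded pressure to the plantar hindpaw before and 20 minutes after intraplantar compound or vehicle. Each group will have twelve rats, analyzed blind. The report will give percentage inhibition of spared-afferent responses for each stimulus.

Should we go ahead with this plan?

The weak point is calling these responses spared-afferent responses. That label assumes L5 is still disconnected from the paw in the sixth week. Ligation and transection distal to the ganglion leave the cell bodies and their central projections in place, and cut axons can grow around a ligature, bridge the gap and enter the distal stump. At two to three millimetres a day, some could reach plantar skin by the time you record. I can't say how many would, but regenerating endings are often mechanosensitive and would be exposed to the injection. The compound could then inhibit injured L5 fibres while the report credits an action on their intact neighbours.

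Your existing checks would not reveal this. Silk found at the correct level shows that the right nerve was tied, but a thin bridge of axons can pass for scar. Von Frey thresholds do not identify which root carries the input, and shams have an intact L5 contribution of their own.

The other concerns are less serious. Isoflurane dampens dorsal horn firing and injection disturbs the skin, but baseline recordings and vehicle groups account for both. Systemic absorption would matter for a claim about the site of action, which percentage inhibition does not make. Twelve rats per group is reasonable with the animal as the unit of analysis.

Go ahead, but cut the left L5 dorsal root during the terminal laminectomy in both ligated and sham rats, identifying it by tracing it to its ganglion. Let firing stabilize before taking the baseline. This excludes L5 input however much regrowth has occurred and preserves your six-week schedule. Because it also removes ongoing drive from the injured ganglion, tell the client that inhibition was measured with L5 acutely disconnected.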